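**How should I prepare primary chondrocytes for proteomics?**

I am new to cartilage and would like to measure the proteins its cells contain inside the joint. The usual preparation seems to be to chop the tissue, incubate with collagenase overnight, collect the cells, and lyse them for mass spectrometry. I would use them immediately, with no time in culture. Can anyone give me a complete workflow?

**Best answer**

Since you have no need to keep the cells alive, lightly fix the tissue and digest it afterward. That order matters more than anything else below.

Even without culture, living chondrocytes have a whole night at 37°C in which to respond to isolation, and they do. In human osteoarthritic knee cartilage, most proteins show no clear change, but hundreds differ from cells fixed beforehand, usually upward. For the stress protein HMOX1, the gap is on the order of a hundredfold.

1. Set aside some undigested cartilage for validation.
2. Immerse 1.5 g of fragments in 0.1% paraformaldehyde for 2 hours at 4°C.
3. Wash out the fixative with PBS.
4. Treat with 0.1% pronase for 1 hour at 37°C in high-glucose DMEM supplemented with 10% fetal bovine serum.
5. Switch to 0.1% type I collagenase, keeping the medium and temperature the same, and agitate overnight. The fixed tissue will still release its cells.
6. Wash them, lyse in 5% SDS buffer, and prepare the lysate for LC-MS/MS. A depth near 7,000 proteins is realistic.
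7. Check your important proteins in the tissue from step 1.

Regard the output as approximate, and do not quote copy numbers as those in the joint. Fixed cells could shed some protein in the digest, although that has yet to be examined. Nor is it settled how this approach ranks against shorter digests or transcription inhibitors.

If your cartilage has another source, or you prefer the usual preparation, halve samples from three or four donors. Fix one half before digestion and the other after, then immunoblot equal cell numbers for HMOX1 and your targets. Matching targets with much less HMOX1 in the early-fixed half let you use the usual digest for those targets, though both halves could have changed. If HMOX1 matches too, the fixation may not have taken, so consult undigested tissue. If targets consistently differ beyond 1.5-fold, either half could be off, so fix first and validate them as in step 7.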